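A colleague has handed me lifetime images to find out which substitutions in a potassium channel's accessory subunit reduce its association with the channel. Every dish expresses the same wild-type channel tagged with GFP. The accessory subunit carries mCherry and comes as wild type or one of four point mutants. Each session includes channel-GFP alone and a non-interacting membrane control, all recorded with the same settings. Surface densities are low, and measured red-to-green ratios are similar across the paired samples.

I start by asking which protein carries the donor. Separate baselines matter when the donor fusion itself varies, because even a mutation far from the tag can come with a different unquenched lifetime. Here all the substitutions are on the mCherry partner. The GFP construct is identical throughout, so the session's channel-GFP sample is already the right reference for every pairing.

I will go ahead with the usual calculation. I will select plasma membrane pixels, fit the decays with the instrument response taken into account, and extract amplitude-weighted lifetimes. For each accessory variant, E = 1 − τDA/τD, where τDA comes from the cells containing that variant and τD is the shared channel-only value from that day.

Expression is comparable, so I can compare each mutant with wild type and the crowding control, showing the variation between sessions. I will report reproducible decreases as reduced FRET consistent with weaker association, and suggest co-immunoprecipitation to confirm them. The existing images are enough for this analysis.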